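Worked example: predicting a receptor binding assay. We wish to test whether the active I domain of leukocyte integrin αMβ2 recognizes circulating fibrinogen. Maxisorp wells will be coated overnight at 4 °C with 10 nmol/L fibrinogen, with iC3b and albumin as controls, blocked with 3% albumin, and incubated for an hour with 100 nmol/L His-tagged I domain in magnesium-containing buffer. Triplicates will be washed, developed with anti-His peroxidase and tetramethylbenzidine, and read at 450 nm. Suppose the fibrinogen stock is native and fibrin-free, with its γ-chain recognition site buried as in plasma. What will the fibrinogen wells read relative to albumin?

A buried site suggests a reading near albumin, but that assumes fibrinogen keeps its solution structure during coating. Fibrinogen spreads and partly unfolds on polystyrene, exposing the cryptic γ-chain region that αMβ2 recognizes. Your 10 nmol/L is about 3.4 µg/mL, a modest coating concentration that leaves molecules room to spread overnight. Even partial exposure should be readily detected with 100 nmol/L active I domain and peroxidase amplification, so this effect is likely to dominate.

None of your controls would reveal it. The iC3b wells would confirm an active probe, albumin would show low background, and the stock would still be native and fibrin-free. You could then wrongly conclude that the integrin recognizes circulating fibrinogen, when the plate had exposed the site.

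Expect the fibrinogen wells to read well above albumin, possibly approaching iC3b. That demonstrates binding to adsorbed fibrinogen only. To test the circulating form, preincubate the I domain with soluble fibrinogen up to plasma levels, roughly 6–12 µmol/L, and measure competition for the coated wells, using a γ-chain recognition peptide as a positive competitor. If the site stays buried in solution, native fibrinogen should compete poorly despite the strong signal it gives when coated.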